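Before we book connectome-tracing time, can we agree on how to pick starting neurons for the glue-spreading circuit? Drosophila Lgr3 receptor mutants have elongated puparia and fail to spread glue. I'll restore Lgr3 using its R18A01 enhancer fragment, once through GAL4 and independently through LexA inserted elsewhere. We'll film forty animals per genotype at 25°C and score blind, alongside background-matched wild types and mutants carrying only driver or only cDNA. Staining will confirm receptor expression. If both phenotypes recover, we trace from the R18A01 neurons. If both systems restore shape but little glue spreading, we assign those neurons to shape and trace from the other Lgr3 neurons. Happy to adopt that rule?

A rescue larva carries extra copies of the R18A01 fragment from fertilisation onwards. Long before pupariation, those copies bind transcription factors in the neurons of interest, and the cells accumulate GAL4 or LexA, followed by Lgr3 at a level the native gene may never reach. The larva must then contract its body and perform the coordinated movements that spread glue. If the fragment competes for a limiting factor, or the expressed proteins disturb those neurons, contraction could recover while spreading fails, even though the same neurons normally control both.

Using two systems makes an insertion-site accident or a GAL4-specific effect unlikely. Both, however, contain the same enhancer and drive the same receptor, so they could agree through a shared artefact. Staining shows that the receptor is present without showing that the neurons work normally. Forty animals, blind scoring and a fixed temperature address noise and observer bias, but would measure such interference just as faithfully as a real division of labour.

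The driver-only mutants might seem to cover this, yet they already fail to spread glue, so an additional block would be invisible. The wild types can spread it but carry no construct. No listed genotype therefore shows whether an animal bearing the rescue machinery can perform the behaviour. This does not matter if both phenotypes recover, since success answers the question. It matters greatly for shape-only rescue, which would send expensive tracing away from the R18A01 neurons on the strength of a negative result.

Adopt the first half of the rule, and make the second conditional on one check. If only shape recovers, film each driver, alone and with its cDNA, in animals with functional native Lgr3. If spreading is impaired there, the failed rescue cannot exclude the R18A01 neurons, and booking should wait for a rescue through a different enhancer covering them. If spreading is normal, start tracing from the other Lgr3 neurons, as the better-supported candidates for what the rescue lacks.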